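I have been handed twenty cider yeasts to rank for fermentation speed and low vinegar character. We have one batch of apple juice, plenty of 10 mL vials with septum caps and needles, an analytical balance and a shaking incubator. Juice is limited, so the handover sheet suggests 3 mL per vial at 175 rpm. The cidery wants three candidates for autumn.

I need to settle the shaking first. With wine yeast in these vials, it makes replicates agree less well, probably by bringing in oxygen. At 5 mL it tends to reduce acetic acid, but at 3 mL it pushes acetic acid and acetaldehyde far beyond wine levels. I could reject good yeasts for a fault I had caused. Matching the mean CO2 curve of a larger shaken vessel would not rule that out. My default will therefore be 5 mL, unshaken.

The evidence is narrow, comes from grape must and is not consistent between labs, so I will check it in our juice.

1. I will pilot four strains with six replicates each under three conditions: 5 mL still, 5 mL shaken and 3 mL shaken.
2. I will sterile-filter the juice, add 2 × 10⁶ viable cells/mL, cap tightly, vent with a 26G needle and incubate at 24 °C.
3. I will weigh two or three times a day, divide mass loss by juice volume and smooth with loess at span 0.45.
4. I will take theoretical CO2 as 0.482 × initial sugar, both in g/L. Lag is the time to 2 g/L, and I will subtract it from the times to 35%, 50% and 80% of theoretical CO2.
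5. I will compare end products only where residual sugar is under 1.5 g/L.
6. For each trait, I will calculate the coefficient of variation (CV), 100 × standard deviation / mean, within strains and average across them. I will sum those averages separately for kinetics and metabolites and favour the lowest totals. Total CO2 loss should have a CV under about 3%.
7. I will use wine as a rough reference, at 20–80 mg/L acetaldehyde and 0.2–0.6 g/L acetic acid. If both run high across strains, I will suspect too much air.

Then I can screen all twenty under the chosen condition.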